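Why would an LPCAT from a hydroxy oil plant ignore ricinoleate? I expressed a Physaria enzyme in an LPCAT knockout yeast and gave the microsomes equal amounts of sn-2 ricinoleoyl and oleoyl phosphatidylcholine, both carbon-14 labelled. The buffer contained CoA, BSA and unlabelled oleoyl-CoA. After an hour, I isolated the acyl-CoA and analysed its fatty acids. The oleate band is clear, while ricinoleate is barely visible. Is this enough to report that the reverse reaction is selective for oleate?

It is not enough, because your ricinoleate is probably in the chloroform phase as free acid. Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA. BSA then widens the gap by shielding oleoyl-CoA while doing little for ricinoleoyl-CoA, and unlabelled oleoyl-CoA does not rescue it. You have measured which product survives.

Repeat the assay so that you capture everything released.

1. Check survival by incubating each acyl-CoA with empty-vector microsomes at your usual BSA concentration.
2. Supply 9 nmol labelled phosphatidylcholine to freeze-dried microsomes with about 40 µg protein. Add 100 µl phosphate buffer, pH 7.2, containing 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA. Leave it for an hour at 30 °C.
3. Alongside, run empty-vector microsomes and a complete reaction with dithionitrobenzoic acid (DTNB) in excess over all free thiols.
4. Extract with acetic acid and chloroform/methanol, saving both phases and the denatured BSA.
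5. Run the chloroform phase on a thin-layer plate and count free ricinoleic and oleic acids. This is the step most likely to change your conclusion.
6. Give the aqueous phase and BSA three chloroform washes. Saponify, acidify and extract them, then separate and count the fatty acids that came from acyl-CoA.
7. Work out each group's transfer as (acyl-CoA dpm + free acid dpm − empty-vector dpm for both) / specific radioactivity, and compare the totals.

DTNB scavenges CoA, so it should leave only traces of either product if release goes through CoA. Free acid that persists points to a phospholipase. Simply leaving out CoA is a poor substitute, because thioesterases regenerate it from your oleoyl-CoA and release only falls by about half.

Expect the totals to favour ricinoleate, typically by three to six times for plant LPCATs. When you write this up, describe the ricinoleoyl-CoA intermediate as inferred from its instability and the CoA requirement.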